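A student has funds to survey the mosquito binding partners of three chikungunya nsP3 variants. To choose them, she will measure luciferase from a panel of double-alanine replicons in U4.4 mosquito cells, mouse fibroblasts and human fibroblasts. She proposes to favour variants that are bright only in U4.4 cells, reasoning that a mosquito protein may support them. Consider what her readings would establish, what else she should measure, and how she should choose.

Luciferase accumulates as replicons multiply, regardless of whether the copies keep the engineered mutation.

**1. Would brightness in U4.4 cells alone point to a mosquito partner?**

Not by itself. A chikungunya double-alanine replicon is known to give mosquito-only normal signal while wildtype sequence appears in those cells, sometimes dominating by 72 hours. A polymerase-dead control gives no warning. She could spend her budget explaining light from the wrong genome.

**2. Which measurement matters most?**

She should store RNA daily and sequence across the mutation in the bright cells at 48 to 72 hours, using RT-PCR and Sanger traces. Input transcript and a sample without reverse transcriptase serve as controls. Wildtype peaks mean brightness cannot stand for mutant fitness. She can then try a new, verified clone, sequencing that attempt too.

**3. Which variants deserve the survey?**

Candidates need mutant-only traces, RNA clearly above the dead control by quantitative RT-PCR, and no compensatory coding changes. She should fund up to three whose host difference persists after allowing for incubation temperature and wildtype amplification in each line.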